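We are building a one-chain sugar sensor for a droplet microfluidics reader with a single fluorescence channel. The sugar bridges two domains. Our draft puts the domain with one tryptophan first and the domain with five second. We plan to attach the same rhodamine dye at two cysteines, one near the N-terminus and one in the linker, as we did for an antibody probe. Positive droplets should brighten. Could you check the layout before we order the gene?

Swap the domains and keep only the N-terminal cysteine for labelling. Tryptophan quenches by close contact, so the five-tryptophan domain belongs directly after the dye and a short flexible spacer. Binding can then relieve some of that quenching. Two dyes may quench each other with or without sugar, which darkens the droplets but can shrink the response. Extra quenching helps only if binding releases it. These rules rest on one domain pair, so compare droplets with no sugar and saturating sugar, and try both orders if you can.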